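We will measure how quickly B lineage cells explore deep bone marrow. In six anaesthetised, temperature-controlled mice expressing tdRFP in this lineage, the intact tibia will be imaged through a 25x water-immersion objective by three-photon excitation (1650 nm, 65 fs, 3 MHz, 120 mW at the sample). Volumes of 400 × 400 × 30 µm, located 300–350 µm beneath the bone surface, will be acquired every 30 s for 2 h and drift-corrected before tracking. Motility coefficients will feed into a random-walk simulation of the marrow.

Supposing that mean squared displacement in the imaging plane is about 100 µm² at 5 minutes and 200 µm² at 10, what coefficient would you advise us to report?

For a random walk measured in two dimensions, mean squared displacement equals 4Dt. The slope here is 20 µm² per minute, with an intercept near zero. Localisation noise would add an offset, and residual steady drift would bend the curve upwards, so neither appears important.

The light does more than excite tdRFP, because water absorbs appreciably at 1650 nm. The stated power corresponds to 40 nJ per pulse at the surface, but bone attenuates this heavily, leaving roughly a few nanojoules or less at the focus. Average heating is the more plausible concern. It is spread by scanning and removed by blood flow and the immersion water, which can itself cool an exposed tibia. Changing the coefficient substantially would take a sustained shift of several degrees or outright injury. Injury should produce progressive slowing, rounding and arrest, whereas these cells move about 14 µm in ten minutes, a credible pace for marrow B lineage cells. Serious damage is therefore unlikely, and comparing the first and last half hours, along with a temperature reading at the bone, would check it cheaply.

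The 30 µm slab also loses cells through its upper and lower faces, which could favour slow cells at long lags. Expected axial displacement is roughly 7 µm at five minutes and 10 µm at ten, so some tracks will end. However, leaving axially does not itself bias lateral steps in a random walk, and strong selection for slow cells would flatten the curve. The observed doubling argues against a large effect.

The coefficient to report is about 5 µm²/min, or 0.083 µm²/s, described as an in-plane population average over 5–10 minutes, with uncertainty across the six mice. If movement is isotropic, the same value applies in a three-dimensional simulation, where mean squared displacement is 6Dt, or 30 µm² per minute.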